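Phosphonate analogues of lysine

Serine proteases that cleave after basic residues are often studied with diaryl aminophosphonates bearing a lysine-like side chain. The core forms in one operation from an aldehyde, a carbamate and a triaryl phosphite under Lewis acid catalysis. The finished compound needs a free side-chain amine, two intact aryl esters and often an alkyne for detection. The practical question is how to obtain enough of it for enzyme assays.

The most important step is to introduce the side-chain nitrogen as an azide. Mono-Boc aminopentanal closes into a ring, and double Boc protection, the apparent remedy, condenses in 5% yield or below. By contrast, 5-azidopentanal affords about 60–70%, even with an alkynyl carbamate.

The aldehyde is made from 5-bromopentan-1-ol by displacement with sodium azide and Dess-Martin oxidation. Inorganic azide must be washed out before exposure to dichloromethane, acid or copper. The organic azides are potentially explosive, so they are handled in small amounts behind a shield and are never distilled.

Condensation takes 16 hours at room temperature, under conditions chosen for the phosphite. Diphenyl esters are made with catalytic copper(II) triflate in dichloromethane, without added reductants, and 4-acetamidophenyl esters with boron trifluoride etherate in acetonitrile. Other esters require screening.

Polymer-supported triphenylphosphine in THF, with water for hydrolysis, liberates the amine in about 72 hours. This avoids the hydrazine needed for phthalimides, which can cleave the esters. Since the yield estimate is thinly supported and excludes reduction, both stages should be tried before scaling up.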